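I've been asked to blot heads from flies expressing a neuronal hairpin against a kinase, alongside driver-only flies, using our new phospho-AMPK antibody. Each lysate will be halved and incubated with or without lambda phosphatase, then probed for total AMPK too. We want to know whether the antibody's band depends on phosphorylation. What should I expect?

One genotype carries an active reagent that the other lacks entirely, which can make a general burden look like a specific effect. Indeed, driven neuronal hairpins can double or triple head phospho-AMPK without targeting anything, probably through RNAi activation. If I were assigning a role to the kinase, I'd need a driven non-targeting hairpin.

But that error requires a comparison between genotypes, and mine is between halves of one lysate. Whatever the hairpin did in the fly is present equally in both.

I'll run the planned pairs side by side, with no additional crosses. If the antibody is phospho-specific, its band should fade or vanish in each treated half while total AMPK stays steady.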